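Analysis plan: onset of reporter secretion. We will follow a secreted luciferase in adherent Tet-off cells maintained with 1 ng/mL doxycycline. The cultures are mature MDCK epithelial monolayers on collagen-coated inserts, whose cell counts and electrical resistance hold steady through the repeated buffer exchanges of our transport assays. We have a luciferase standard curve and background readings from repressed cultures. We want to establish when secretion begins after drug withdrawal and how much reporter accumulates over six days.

Wash the monolayers in the usual way, and count time from the end of the last rinse. Omitting the wash is advisable for weakly attached 293T producers harvested over many days. In those cultures, medium changes dilute a low doxycycline dose adequately, while rinsing tends to give smaller and more erratic totals, probably by unsettling the cells. Our epithelium is firmly anchored and already tolerates repeated buffer exchanges, so that concern does not apply. Washing also gives a better-defined start for measuring onset.

1. Prepare three independent platings. Within each, randomly assign inserts to withdrawal or continued doxycycline, and record their resistance.
2. Rinse both compartments twice with warm buffer containing calcium and magnesium. Treat the controls identically so that handling cannot explain a difference.
3. Add fixed volumes of the assigned medium, made with tetracycline-free serum.
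4. Every 24 hours for six days, collect and replace the medium in both compartments. Record the volumes, measure resistance and inspect the layer.
5. Subtract the medium blank and convert luminescence to concentration, diluting any sample that exceeds the standard curve.
6. Calculate daily output as concentration × collected volume, added across the two compartments. Sum the days and divide by insert area to obtain cumulative output per cm².
7. Define onset as the first collection in which output exceeds the matched control mean by three control standard deviations and remains above that threshold the next day. Report it as a 24-hour interval.
8. Average the inserts within each plating, then report the mean and spread across platings, which are the independent replicates.

Any insert with visible damage or a marked loss of resistance will be flagged, and results will be shown with and without it. The daily curves will accompany the totals so that a brief peak can be distinguished from sustained secretion.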